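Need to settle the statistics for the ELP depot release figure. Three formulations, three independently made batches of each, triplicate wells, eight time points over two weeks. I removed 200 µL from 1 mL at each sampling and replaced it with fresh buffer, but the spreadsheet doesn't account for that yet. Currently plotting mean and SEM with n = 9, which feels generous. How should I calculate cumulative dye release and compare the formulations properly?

Use n = 3, because the batches are your independent replicates and the wells are technical ones.

First correct each well for sampling. The cumulative mass released is the current concentration times 1 mL, plus 0.2 mL times the sum of all earlier concentrations. For example, readings of 10, 12 and 13 µg/mL give 10, 14 and 17.4 µg. Divide by the dye loaded to get percent release, then average the three wells within each batch. Plot the mean and SD of the three batch values, ideally showing the individual batches too.

For the comparison, choose one summary before testing. I'd use the area under the release curve, or day 14 release if the final extent is what matters. Run a one-way ANOVA on the nine batch values with Tukey's comparisons, and report differences with 95% confidence intervals. If batches were made as matched sets, include set as a blocking factor.

If your claim concerns curve shape, use a repeated-measures model on the batch means with formulation, time and their interaction, applying the Greenhouse-Geisser correction. Avoid separate t-tests at each time point, as cumulative values are strongly correlated. With three batches, a nonsignificant result doesn't show equivalence.

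If you still have the depots, dissolve them and measure the remaining dye. Released plus remaining should come to about 100%.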